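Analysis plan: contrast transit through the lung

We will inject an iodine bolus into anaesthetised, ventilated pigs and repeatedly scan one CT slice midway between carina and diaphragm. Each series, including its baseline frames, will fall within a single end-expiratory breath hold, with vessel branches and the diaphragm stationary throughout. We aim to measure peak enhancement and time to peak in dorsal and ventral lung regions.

Tissue identity becomes a concern when a slice is followed through breathing. In contrast-enhanced pig scans, denser lung lies cranially and probably offsets part of the inspiratory density fall as it enters the plane. Because labs disagree, such measurements call for a local check of adjacent slices.

Our series occupies one breath hold with stationary landmarks, so the plane contains the same tissue throughout. We will draw each region once, subtract its mean baseline density from every frame, and take peak enhancement and its timing directly from the resulting curve.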